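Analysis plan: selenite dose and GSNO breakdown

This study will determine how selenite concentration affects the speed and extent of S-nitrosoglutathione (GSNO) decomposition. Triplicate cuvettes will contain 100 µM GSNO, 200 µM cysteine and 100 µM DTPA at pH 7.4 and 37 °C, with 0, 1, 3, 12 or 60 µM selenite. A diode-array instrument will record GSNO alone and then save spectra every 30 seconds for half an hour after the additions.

**Extent.** For each cuvette, we will plot A = A334 − A500 and report (A_start − A_min)/A_start with the time of the minimum. We will inspect the corresponding spectrum for disappearance of the 334 nm band. Any trace that rebounds will have its estimate labelled a lower bound, since decay and product formation may overlap.

**Rationale.** At roughly 10 µM selenite and above, GSNO can disappear within minutes, after which secondary products raise absorbance to a plateau that survives the A500 correction. Final readings could therefore make the two highest doses seem less effective even though they react fastest. Endpoints will be accepted only where the time course shows no interference.

**Speed.** We will fit A(t) = c + a·exp(−bt) to the descending portion only. Doses will be ranked by b or by half-time, ln(2)/b, because extent saturates.

**Verification.** Rising uncorrected A480 will flag secondary products. GSNO-free mixtures will be examined but not subtracted, as GSNO may alter product formation. Griess assays will confirm release, allowing that complete decomposition may yield only about 70% nitrite recovery.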